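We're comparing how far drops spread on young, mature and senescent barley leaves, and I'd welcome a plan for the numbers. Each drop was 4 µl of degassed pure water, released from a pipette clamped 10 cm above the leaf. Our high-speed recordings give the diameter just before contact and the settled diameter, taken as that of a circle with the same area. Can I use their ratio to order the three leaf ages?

Yes, that ratio suits your experiment. It becomes misleading when pipetted surfactant solutions hold air bubbles, which swell the airborne drops in some treatments more than others and lower their scores. You used the same degassed pure water throughout, so there is no surfactant to stabilise bubbles, and only the leaf changes. Calculate β = D/D₀ for each impact, with D the settled diameter at a fixed time and D₀ the diameter before contact. Average within each leaf, then compare the three ages using leaves as your replicates.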